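When a metabolite is absent from a plasma profile, and almost all the drug's radioactive label is accounted for, a chemist tends to assume that it never circulated. Yet lengthy preparation can erase a delicate metabolite, probably by converting it into another labelled compound.

Veterinary scientists face a living version of the problem. Neutrophils, a kind of white cell, begin to self-destruct in cattle blood refrigerated for a working day, making a healthy animal's defences look weak. Both measurements partly record what happened after sampling.

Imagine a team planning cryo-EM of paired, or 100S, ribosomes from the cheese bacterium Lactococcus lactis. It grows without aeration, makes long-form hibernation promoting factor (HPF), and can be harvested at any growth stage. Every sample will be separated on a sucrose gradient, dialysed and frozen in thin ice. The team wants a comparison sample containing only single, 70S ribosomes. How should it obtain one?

Here, too, processing separates selection from observation, leaving room for one form to become another. Single ribosomes are the perishable item, like the metabolite or the healthy cells, but they are lost by coupling. Those carrying a two-headed HPF dimer probably seize vacant ribosomes after leaving the gradient. Treating the resulting pairs as background would understate the real dimers in the main sample.

The tempting choice, the 70S peak from exponentially growing cells, can therefore fail: after dialysis it can display abundant true 100S dimers. Faster work helps the chemist and the vet, but offers no assurance when the moment of pairing is unknown. The team should prepare its control from a strain missing HPF, or the C-terminal domain that holds HPF's halves together, and screen every sample for pairs after dialysis.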